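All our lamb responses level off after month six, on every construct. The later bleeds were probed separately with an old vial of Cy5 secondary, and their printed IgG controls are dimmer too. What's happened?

Most likely the old Cy5 secondary has lost activity. Printed IgG doesn't depend on the lamb serum, so dimmer controls point to detection, and weaker detection could flatten a rising response on every construct. A real plateau is still possible, but bleed date and probing batch are confounded.

The quickest test is to probe month six and a later bleed from three or four lambs side by side, with both old and fresh secondary. Use one print lot and identical scanner settings.

- If fresh secondary restores the controls, the vial is at fault. Reprobe the later bleeds, ideally with each lamb's whole series in one run.
- If both vials give bright controls, suspect the original run. Check its laser power and PMT settings, and whether slides sat before scanning, since ozone quickly degrades dry Cy5.
- If both are dim, try a newer print lot and check the scanner's red channel.

If responses still level off with healthy controls, run a further fourfold serum dilution to exclude saturation before accepting the plateau.

Should serum or slides be short, rerun a subset spanning both batches to estimate a correction. Scaling to unsaturated IgG spots is a rougher fallback and won't recover signals lost in background. Store the new secondary in the dark in single-use aliquots, and include a reference serum pool in every run.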